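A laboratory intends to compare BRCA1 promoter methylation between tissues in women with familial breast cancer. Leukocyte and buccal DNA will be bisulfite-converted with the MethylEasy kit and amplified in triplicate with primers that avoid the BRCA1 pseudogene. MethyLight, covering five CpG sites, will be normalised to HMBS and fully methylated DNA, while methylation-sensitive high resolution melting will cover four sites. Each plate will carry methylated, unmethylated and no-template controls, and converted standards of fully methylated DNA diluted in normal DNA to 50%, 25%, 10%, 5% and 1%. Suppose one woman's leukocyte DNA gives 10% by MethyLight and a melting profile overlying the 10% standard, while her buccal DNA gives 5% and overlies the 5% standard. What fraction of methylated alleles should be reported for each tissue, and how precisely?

Bisulfite conversion leaves methylated templates richer in GC than unmethylated ones, so they may amplify with different efficiencies. This could substantially distort a fraction read directly from the melting signal. Here, however, the samples are compared with known mixtures that undergo the same conversion and amplification, so the bias is built into the calibration. To turn a true 5% into an apparent 10%, it would have to differ about twofold between sample and standard despite their sharing the same target sequence. MethyLight, which uses a separate reference gene, would also have to err by a similar amount. That combination is unlikely.

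Partly methylated alleles could also complicate the estimate, since MethyLight favours molecules methylated across its sites. However, substantial patchy methylation usually produces intermediate or broadened melting transitions. Profiles that overlie the standards, together with matching MethyLight values, favour a minority of fully methylated alleles among unmethylated ones.

Background methylation in the normal diluent DNA could shift the standards upwards. It would need to reach a few percent to matter here, whereas normal BRCA1 promoter methylation is usually well below 1%, and such a shift would tend to break the agreement between methods.

The laboratory should report approximately 10% methylated alleles in leukocytes and approximately 5% in buccal cells, at the CpG sites assayed, with agreement between both methods. Melting places each sample at its nearest standard, with the neighbouring standards giving conservative outer brackets of 5% to 25% for leukocytes and 1% to 10% for buccal cells. These brackets are not confidence intervals. MethyLight values can be given as whole percentages with their triplicate spread, and an uncertainty of roughly a fifth to a third of each value would be unsurprising. Decimal places are unwarranted, and the leukocyte level is best described as roughly twice the buccal level.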